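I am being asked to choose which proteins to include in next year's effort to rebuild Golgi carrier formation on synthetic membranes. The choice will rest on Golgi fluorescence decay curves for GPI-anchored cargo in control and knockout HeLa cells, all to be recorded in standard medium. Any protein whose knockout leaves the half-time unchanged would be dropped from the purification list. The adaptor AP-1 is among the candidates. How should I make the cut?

That rule would cost me AP-1. In HeLa cells, its knockout barely changes GPI-anchored cargo exit with microtubules present, yet clearly slows it without them. Other candidates might be hidden similarly.

Before cutting anything, I will request control and knockout curves with and without 10 µM nocodazole, maintained from four hours before cargo release to remove microtubules. Treated controls must still export. Where the half-time defect grows or intact cells show excess tubules, I will keep the protein, report both conditions and examine sorting. I will judge the rest by their intact-cell curves.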